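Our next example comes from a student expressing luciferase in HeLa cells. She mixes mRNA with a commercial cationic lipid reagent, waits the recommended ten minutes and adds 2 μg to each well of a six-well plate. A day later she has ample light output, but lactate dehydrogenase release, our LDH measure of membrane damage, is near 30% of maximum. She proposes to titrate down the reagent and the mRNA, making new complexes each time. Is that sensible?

A hasty answer would send her off to refrigerate her complexes for a month, costing her time and quite possibly their activity. That advice belongs to particles made with an amphipathic peptide such as WRAP5. At membrane-damaging doses, those can grow gentler when stored assembled at 4 °C, perhaps because less peptide remains free. Her carrier is a lipid. There is no such peptide in her tube, and the advice does not transfer.

So she should proceed as she proposed. She prepares complexes just before use, following the manufacturer's instructions, and tries perhaps 0.5, 1 and 2 μg of mRNA at two or three reagent ratios. She keeps cell density and exposure time constant, and includes untreated, reagent-only and fully lysed wells.

The following day, she measures light output and LDH for each condition. To get percent toxicity, she subtracts the untreated LDH value from both the treated and the lysed values, divides the first difference by the second and multiplies by 100. She then picks the mildest condition that gives enough light.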